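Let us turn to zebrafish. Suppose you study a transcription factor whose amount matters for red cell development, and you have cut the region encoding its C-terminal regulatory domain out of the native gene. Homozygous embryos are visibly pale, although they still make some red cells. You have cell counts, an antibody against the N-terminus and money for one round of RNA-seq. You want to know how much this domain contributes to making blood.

Most of you would sequence homozygotes and their wild-type siblings, because both have two gene copies. But do they have the same amount of protein? If the missing domain helped turn its own gene down, the mutant may contain two or three times as much. A weak protein in excess can do part of the job, so those pale embryos may already be partly rescued. The evidence comes from a single mouse factor, with the feedback only inferred, so you must check in your fish.

First, get a null line on day one. Cross deletion carriers with null carriers, and expect a quarter each of deletion-over-null, null heterozygotes, deletion heterozygotes and wild types. Incross each line too, for homozygous deletions and complete nulls. If nulls die too early, you will need conditional removal.

Second, before you sequence anything, stain stage-matched cells with that antibody for intracellular flow cytometry. Take the geometric means, and divide mutant minus null by wild type minus null. Call that R. If the mRNA has risen along with the protein, suspect feedback.

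Third, and this matters most, let R choose your main comparison. Whichever mutant lies closest to one goes against wild type. When homozygotes reach about twofold or more, expect that to be deletion-over-null. When the excess is slight, one copy may undershoot, so compare it with null heterozygotes as well.

Fourth, count red cells in both mutants. If one copy gives less protein and worse anemia while null heterozygotes look nearly normal, you have support for compensation. If one copy still overproduces, you may still be underestimating the defect.

Finally, check stage before quoting a fraction of the null effect. Sort with markers the factor does not control and compare global expression, since an earlier arrest in nulls inflates your denominator. List genes that change only in nulls separately, because they could reflect either stage or retained function.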